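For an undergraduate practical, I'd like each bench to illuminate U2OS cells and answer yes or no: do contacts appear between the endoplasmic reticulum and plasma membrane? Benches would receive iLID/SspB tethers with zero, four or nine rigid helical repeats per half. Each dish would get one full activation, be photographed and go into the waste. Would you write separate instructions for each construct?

One handout is enough. Spacer length matters when you time contacts, size them or wait for them to clear. In U2OS cells, longer spacers make them form faster, grow bigger and linger longer, which complicates sharing a recovery schedule.

Your students stimulate each dish once and score only whether contacts appear, and all three lengths form them in these cells. Have everyone find an expressing cell, take a starting image, apply the full blue-light activation and look for new puncta. Give every bench those same instructions.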